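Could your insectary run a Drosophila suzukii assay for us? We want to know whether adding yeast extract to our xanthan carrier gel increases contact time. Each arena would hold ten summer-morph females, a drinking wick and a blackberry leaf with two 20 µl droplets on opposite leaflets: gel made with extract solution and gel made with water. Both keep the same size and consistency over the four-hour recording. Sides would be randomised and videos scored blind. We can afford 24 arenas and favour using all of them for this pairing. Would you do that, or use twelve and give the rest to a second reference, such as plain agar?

The two droplets share a carrier and differ in whether extract was added, so the water gel is the reference that the question calls for. Could they differ in some other way that holds a fly longer? Dissolved material can change how a gel spreads or dries, but both keep the same size and consistency for four hours. Thirst could draw flies to any moist surface, but the wick supplies water independently.

Are opposite leaflets equivalent? Not exactly, since they may differ in hairiness, angle or lighting. With sides randomised, however, those differences add noise without systematically favouring the extract. Variation between whole leaves is largely absorbed by having both treatments on each leaf, and blind scoring keeps borderline contacts from being judged differently.

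The females will not behave alike either. Using one sex and one seasonal morph removes two large sources of variation, but a hungry individual may still sit on a droplet for a long time, and others may join her. Each arena therefore yields one paired comparison, giving 24 replicates from 240 flies. That makes arenas valuable. Dropping to twelve would increase the standard error of the mean difference by about 40 percent.

What would agar buy in return? It differs from xanthan in firmness, surface and water release, so it cannot stand in for the unsupplemented carrier. Extract gel against agar would mix the effect of yeast with the effect of the matrix. Plain xanthan against agar would tell you about the choice of carrier, which you are not trying to make. Even if flies somewhat dislike xanthan, the original pairing still shows whether extract improves contact with the gel you intend to use.

I would put all 24 arenas into extract gel versus water gel and run the assay as you have described it.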